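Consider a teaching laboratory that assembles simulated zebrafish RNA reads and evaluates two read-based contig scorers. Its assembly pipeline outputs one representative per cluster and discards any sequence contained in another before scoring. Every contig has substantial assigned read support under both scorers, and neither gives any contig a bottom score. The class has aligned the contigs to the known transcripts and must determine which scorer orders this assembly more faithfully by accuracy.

Scorers that apportion shared reads can strip a redundant contig of its support and rank it last even when its sequence is correct. Where such contigs accumulate, they may control the outcome of a comparison, and correlations must be presented with them included and excluded.

In this assembly, contained sequences were discarded before scoring, and all remaining contigs kept read support. There is no bottom group to exclude, so a second analysis would merely repeat the first. The ordinary comparison is appropriate.

Take the reciprocal best matches between contigs and transcripts, and record how many contigs have none. For each match, calculate F = 2PR/(P + R), where precision P is the fraction of the contig that is correct and recall R is the fraction of the transcript correctly recovered. Obtain one Spearman coefficient per scorer from the whole matched set, assigning average ranks to ties. Resample contigs, keeping each one's scores and accuracy together, to put an interval on the difference. The conclusion applies to the output of this pipeline.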